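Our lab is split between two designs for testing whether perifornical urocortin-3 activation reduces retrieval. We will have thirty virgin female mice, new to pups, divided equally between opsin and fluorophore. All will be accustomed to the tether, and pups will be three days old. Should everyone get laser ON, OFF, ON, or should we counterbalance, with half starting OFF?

The tether is unlikely to be your problem, as every mouse will be used to it.

Counterbalancing assumes that order effects wash out in the average. When one order lastingly changes the response to treatment, averaging merely mixes responsive subjects with less responsive ones.

Your OFF-first females would meet pups unstimulated, which can establish parenting that this activation no longer overrides. Learning is probably responsible, though the evidence is sparse. You could blunt the effect in half your opsin group and mistake the diluted average for a weak circuit.

Give everyone ON, OFF, ON, with no pup contact beforehand. Space the five-minute tests a day apart, remove pups promptly, and stop if one is bitten. Controls need identical order and light, so that they show what practice alone does. Test whether the groups change differently across sessions, and don't give up after an unremarkable first day, because the deficit comes mainly in the second ON session.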